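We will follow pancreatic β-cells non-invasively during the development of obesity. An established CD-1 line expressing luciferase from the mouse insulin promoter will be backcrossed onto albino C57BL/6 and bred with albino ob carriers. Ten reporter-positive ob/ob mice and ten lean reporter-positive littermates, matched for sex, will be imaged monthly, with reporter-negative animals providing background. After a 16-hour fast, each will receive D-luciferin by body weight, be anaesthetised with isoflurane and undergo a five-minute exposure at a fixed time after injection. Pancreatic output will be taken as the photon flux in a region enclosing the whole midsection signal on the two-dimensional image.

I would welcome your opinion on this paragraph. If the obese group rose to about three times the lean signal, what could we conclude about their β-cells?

You could conclude that total insulin promoter activity is increased in the obese mice, consistent with β-cell compensation for insulin resistance. This could reflect more β-cells, more transcription per cell or both, so it should not be described as a threefold increase in β-cell mass.

Because the region covers the whole midsection, I considered whether the new background might switch on luciferase in other organs. Backcrossing leaves the promoter and insertion site unchanged, and the lean littermates share that background. To explain the result, other tissues would have to emit roughly twice the entire lean signal, specifically in obese animals, from a strongly β-cell-selective promoter. That is unlikely, whereas marked islet expansion is characteristic of ob/ob mice on C57BL/6.

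The exact ratio is approximate, since overlying fat reduces detected light while dosing by weight may increase substrate supply. The design is suitable for detecting a rise this large, and I would add a sentence defining the readout as an index of total β-cell insulin promoter activity.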